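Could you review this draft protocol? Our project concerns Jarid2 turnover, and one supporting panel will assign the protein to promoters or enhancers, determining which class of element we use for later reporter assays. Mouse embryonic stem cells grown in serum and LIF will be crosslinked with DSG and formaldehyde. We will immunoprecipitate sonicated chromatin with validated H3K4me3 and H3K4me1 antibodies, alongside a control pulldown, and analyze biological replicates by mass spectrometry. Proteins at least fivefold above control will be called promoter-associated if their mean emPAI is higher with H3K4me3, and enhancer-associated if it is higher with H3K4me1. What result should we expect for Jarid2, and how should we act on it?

The emPAI score estimates protein abundance from the number of peptides observed. Here it reports how much Jarid2 comes down on crosslinked fragments bearing a given histone mark. It contains no genomic coordinates, so the assignment works only if those marks separate promoters from enhancers at the particular sites Jarid2 occupies.

Nonspecific recovery is addressed by the control and fivefold threshold, antibody cross-reactivity by validation, and sampling noise partly by replication. None of these tests that assumption.

Jarid2 is an accessory subunit of PRC2. In embryonic stem cells grown in serum and LIF, it is concentrated at CpG-rich promoters of developmental genes, many of which are bivalent, carrying H3K27me3 with modest H3K4me3. These promoters also commonly carry H3K4me1, both on their flanks and near the start site. Jarid2 spreads across such domains, and sonicated, doubly crosslinked fragments span neighboring nucleosomes. Promoter-bound Jarid2 can therefore be recovered by a perfectly specific H3K4me1 antibody.

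The comparison is further skewed by what else each antibody collects. The H3K4me3 pulldown is dominated by heavily marked active promoters, which hold little PRC2, while the H3K4me1 pulldown contains many enhancers that also lack it. Which gives the higher Jarid2 score depends on those proportions, antibody yield and a coarse peptide count. The rule has no margin for a tie, so even a slight excess with H3K4me1 would produce an enhancer call, potentially in every replicate, without any enhancer binding.

Jarid2 may thus appear in both pulldowns, and the ranking cannot be predicted securely. There is a substantial risk of labeling a mainly promoter-bound protein as enhancer-associated and then building the wrong reporters. The panel should be described only as association with histone marks. Reporter elements should instead be chosen from existing Jarid2 ChIP-seq maps for serum-grown cells, compared with annotated start sites, which should lead to CpG-rich bivalent promoters whichever emPAI is higher.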